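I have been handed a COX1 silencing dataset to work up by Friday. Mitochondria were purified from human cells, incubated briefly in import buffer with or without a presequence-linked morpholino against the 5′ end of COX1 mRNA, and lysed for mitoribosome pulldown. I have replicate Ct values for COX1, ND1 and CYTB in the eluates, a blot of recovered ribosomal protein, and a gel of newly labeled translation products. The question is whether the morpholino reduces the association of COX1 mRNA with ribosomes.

I should compare the treated and control pulldowns directly and read them in the usual way.

What would make that unsafe? In living cultured human cells, a morpholino that blocks COX1 translation can rapidly remove much of the message despite being unable to cut it, whereas one bound internally does not. A smaller pulldown signal could then just reflect a smaller pool, and I would need to divide by the input fold change. Impaired translation is the suggested cause, although ribosome inhibitors push this RNA down, up or nowhere depending on the lab, for reasons nobody has identified.

But these mitochondria were purified before they met the morpholino. Silencing in isolated organelles leaves mRNA levels unchanged, so there is no depletion to correct for. I can go ahead.

1. I will inspect the labeling gel to confirm that new COX1 is reduced while the other products are spared. That is my evidence of silencing.
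2. I will check the blot for comparable ribosome recovery, as with any pulldown.
3. For each eluate, I will subtract the mean Ct of ND1 and CYTB from the COX1 Ct, after checking that those references are steady.
4. I will subtract the matched control's ΔCt from the treated ΔCt and calculate 2^(−ΔΔCt).
5. I will summarize ΔΔCt across independent preparations and convert the mean and its confidence limits to fold changes.
6. If the value is clearly below one, I will report reduced association of COX1 mRNA with ribosomes.

Friday's report needs no three-day RNA time course or antibiotic arm. Its legend will specify COX1 in isolated mitochondria. Anyone taking the reagent into cells should check RNA and new protein synthesis there, separately for each target, because transcripts respond differently and this preparation cannot predict the outcome.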